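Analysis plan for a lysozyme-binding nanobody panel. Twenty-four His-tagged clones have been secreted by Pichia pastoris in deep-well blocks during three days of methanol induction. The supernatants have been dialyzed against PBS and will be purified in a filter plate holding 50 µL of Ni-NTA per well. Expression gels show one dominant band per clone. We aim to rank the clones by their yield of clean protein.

Such gels arise because Pichia secretes few host proteins, but they miss a yellow pigment that can cling to nanobodies through imidazole and high-salt washes. After the imidazole wash, each well will therefore receive, in portions, 20 column volumes (1 mL) of 1% lauryldimethylamine N-oxide (LDAO), then 30 (1.5 mL) of detergent-free buffer before elution. Triton X-100 is ineffective. Because evidence covers few nanobodies, we will first compare recovery and binding in treated and untreated wells. Only colorless eluates without detectable absorbance at 350–500 nm will count as clean.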